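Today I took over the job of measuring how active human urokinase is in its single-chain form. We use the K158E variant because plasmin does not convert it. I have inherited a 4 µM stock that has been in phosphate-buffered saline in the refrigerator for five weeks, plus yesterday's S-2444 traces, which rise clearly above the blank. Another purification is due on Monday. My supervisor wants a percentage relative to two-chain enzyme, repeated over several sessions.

Traces like these can come from two-chain enzyme that formed in the refrigerator. Urokinase itself appears to cut after residue 158 even when it is glutamate, so plasmin resistance does not protect my stock. A percent or two of converted protein would bury an intrinsic activity of a few tenths of a percent. I cannot use yesterday's number.

Monday's batch will go into phosphate-buffered saline, pH 7.4, with 10 mM benzamidine straight after dialysis. Before each session I will concentrate one inhibited aliquot, remove the benzamidine by size exclusion, assay at once, and discard the remainder. I will use 100 nM protein and 50 µM S-2444 at 37 °C, and divide its blank-corrected rate per mole by that of a two-chain standard.

The column cannot remove two-chain enzyme, so I also need gels with and without reductant. The evidence for mutant activation is modest and month-long protection is unproven, so I will plot activity against age and replace the batch if it climbs beyond replicate error. If fresh protein matches the blank, I will give an upper limit.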